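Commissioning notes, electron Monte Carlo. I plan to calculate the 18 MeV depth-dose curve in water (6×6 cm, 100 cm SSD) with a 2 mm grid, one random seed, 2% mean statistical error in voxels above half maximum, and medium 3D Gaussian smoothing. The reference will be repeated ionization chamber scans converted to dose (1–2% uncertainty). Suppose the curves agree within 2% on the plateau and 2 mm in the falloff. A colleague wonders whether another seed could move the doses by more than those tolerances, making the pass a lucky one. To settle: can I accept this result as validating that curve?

Another seed would give a different sample of noise around the same underlying curve, so what matters is the size of that noise. The 2% figure applies to individual voxels before smoothing. Averaging over neighbours in three dimensions should reduce it to roughly 1% or less on the plateau. In the falloff, dose drops by roughly 2–3% of maximum per millimetre, so even a full 2% fluctuation moves the curve by about 1 mm at most.

A rerun could nudge an isolated borderline point across the plateau tolerance. A lucky pass for a wrong beam model needs much more: noise would have to cancel a systematic error over centimetres of depth, although smoothing links voxels over only several millimetres. That is very unlikely, and added noise generally makes a whole curve harder to pass. Repeating with other seeds would not be expected to change the decision.

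Accept the result. It validates the 18 MeV, 6×6 cm, 100 cm SSD depth-dose curve to 2%/2 mm at these calculation settings.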